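When does a negative result mean only "not yet"? Leaves engineered to make the bioplastic PHB can contain no detectable polymer at three to five days, when fluorescent reporters peak. It apparently accumulates slowly, becoming measurable by day thirteen after a second gene delivery.

Likewise, cancer lines that ignore an inhibitor of the enzyme MTAP for six days, long enough for a known sensitive line, can succumb by twelve, possibly as compensation fails. Both tests are timed by a quicker responder.

**Exercise**

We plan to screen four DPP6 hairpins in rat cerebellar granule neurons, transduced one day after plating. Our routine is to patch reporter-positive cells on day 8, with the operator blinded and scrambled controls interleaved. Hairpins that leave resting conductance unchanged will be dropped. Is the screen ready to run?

**Solution**

Candidates get a single chance, on a date that suits the reporter, and such deadlines fail slow successes along with true failures. Conductance could trail fluorescence as polymer does, costing us good hairpins as the short drug assay costs sensitive lines.

Mouse granule neurons give grounds for suspicion. They are reportedly still changing electrically at days 8–10, and show a much larger DPP6 knockdown effect at days 14–18. Same-day controls cannot supply the missing signal. Rat timing needs checking, so pilot control and knockdown cells around days 10, 14 and 18. Look for repetitive firing and steady resting properties in controls, extend the pilot if drift continues, and screen on the plateau.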